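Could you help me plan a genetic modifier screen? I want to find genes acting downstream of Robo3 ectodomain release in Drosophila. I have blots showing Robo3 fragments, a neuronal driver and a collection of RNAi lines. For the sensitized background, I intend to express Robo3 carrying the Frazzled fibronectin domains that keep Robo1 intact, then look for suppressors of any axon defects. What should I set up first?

Start by replacing that background. In cultured cells, the swap leaves Robo3 cleavage unchanged and eliminates detectable binding to RPTP69d, which boosts its surface abundance. Your suppressors might simply restore receptor delivery.

I know of no validated substitute, so map Robo3's cut using end tags and truncation standards, then make small mutations around it. Keep candidates that shed clearly less, still co-precipitate RPTP69d and Slit, and gain surface expression normally with RPTP69d. Confirm resistance in neural tissue before crossing in RNAi lines. Without such a candidate, you cannot call your hits shedding-specific.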